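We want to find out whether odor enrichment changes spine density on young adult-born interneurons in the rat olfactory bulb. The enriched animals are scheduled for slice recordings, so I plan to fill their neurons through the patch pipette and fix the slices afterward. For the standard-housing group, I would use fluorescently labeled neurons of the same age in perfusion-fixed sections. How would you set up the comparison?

Fill cells from standard-housed rats too. Three-week-old adult-born mouse dentate granule cells show only a little over half their perfusion-fixed spine density when filled in slices. If your interneurons behave similarly, your design could hide a gain or suggest a loss.

Match marker, brightness, time since slicing, filling duration and fixation across housing groups. Before using any perfused value, measure the filled-to-perfused ratio in cells matched for age and dendritic region under both housing conditions. Base your enrichment result on filled cells against filled controls, with no correction imported from mice.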